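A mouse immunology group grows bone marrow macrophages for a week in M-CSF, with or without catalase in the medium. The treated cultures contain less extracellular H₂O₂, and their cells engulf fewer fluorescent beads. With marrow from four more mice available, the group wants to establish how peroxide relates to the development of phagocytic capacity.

Start with what generates each reading. Let P be cellular peroxide production, k the rate constant for internal clearance, and m that for membrane exchange. At steady state, P = kC_in + m(C_in − C_out), so:

C_in = (P + mC_out)/(k + m).

The medium assay reports only C_out. Inferring that C_in also fell assumes the other terms held still for a week, yet a sufficient rise in P would outweigh the loss. In human monocytes becoming dendritic cells, prolonged catalase can raise the intracellular oxidant signal. Compensatory production remains a hypothesis, and mouse macrophages may behave differently.

The inside therefore needs its own measurement. Stain with CellROX, early and at harvest, in the cultures used for medium assays. For each mouse, calculate from median fluorescence:

R = (treated stained − treated unstained)/(control stained − control unstained).

R above one means more oxidant signal, though not necessarily H₂O₂.

To connect this to phagocytosis, give both arms vehicle or the mitochondrial antioxidant MitoQ, titrated to lower the signal while preserving viability. Recovery of bead uptake implicates increased oxidants. Reproducing or deepening the defect suggests oxidant loss.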